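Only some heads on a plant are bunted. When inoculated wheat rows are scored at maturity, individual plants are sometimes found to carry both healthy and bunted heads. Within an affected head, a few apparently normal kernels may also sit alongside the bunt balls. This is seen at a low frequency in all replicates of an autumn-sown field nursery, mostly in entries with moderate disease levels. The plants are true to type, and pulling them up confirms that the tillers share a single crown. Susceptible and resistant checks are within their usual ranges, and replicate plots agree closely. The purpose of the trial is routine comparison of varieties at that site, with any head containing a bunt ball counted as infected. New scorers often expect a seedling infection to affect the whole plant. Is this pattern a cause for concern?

No, this is normal for bunt, especially in moderately resistant entries. The fungus enters the seedling, but it must then reach each tiller's growing point before the stem elongates. Some tillers escape, and incomplete colonization of a head leaves sound kernels beside bunt balls. With checks in range and replicates agreeing, the trial can carry on as it is.

A few points will help new scorers:

- Count any head with at least one bunt ball as infected, and report infected heads as a percentage of all heads examined.
- Include short and late tillers, which are easily overlooked and often bunted.
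- Crush or cut doubtful kernels at several positions along the head, looking for dark, fishy-smelling spores.

Showing them one pulled plant with both kinds of head usually settles the matter.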